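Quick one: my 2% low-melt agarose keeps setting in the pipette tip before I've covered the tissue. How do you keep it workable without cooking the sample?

Warm the tip, since cold plastic is usually what sets it. Melt the agarose fully at about 70°C, then hold 1 mL aliquots in a 37°C block for at least ten minutes. Most low-melt grades stay liquid until below about 30°C, and brief exposure to 37°C won't hurt mammalian tissue.

Cut the end off a P1000 tip, prewarm it, and draw up more than you need. Have the tissue positioned and blotted in a dish that isn't chilled, cover it in one go, and only then cool it.

If it still clogs, skip the pipette by pouring the agarose into the mold and lowering the tissue in. If it thickens in the tube too, check the actual temperature, remelt it and hold it at 40°C, cooling slightly just before use.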